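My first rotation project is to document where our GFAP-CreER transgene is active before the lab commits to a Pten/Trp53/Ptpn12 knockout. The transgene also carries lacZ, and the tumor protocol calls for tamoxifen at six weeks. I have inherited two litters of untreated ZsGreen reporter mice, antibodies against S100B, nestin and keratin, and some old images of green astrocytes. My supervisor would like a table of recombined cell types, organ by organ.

Adding CD31 and deliberately searching skin vessels comes before everything else. I'll pick vessels with the green channel off, then switch it on and examine each lining cell. With only the inherited antibodies, I would probably file a rare green endothelial cell under Schwann cells or astrocyte endfeet.

That error could sink the project. This kind of driver can reach a small share of skin endothelium, and our triple deletion can turn that share into angiosarcomas in nearly all animals. Pten/Trp53 loss alone gives no vascular skin lesions, so experience with that cross offers no warning.

I'll dose reporters at six weeks exactly as the protocol specifies and leave some littermates uninduced. I'll collect brain and the other organs, taking care to include scalp, paw and perianal skin and the mediastinum, where these tumors can arise. Everything gets sectioned, green or not, and everything gets CD31 alongside the lineage stains. PROX1 will separate lymphatics from blood vessels, while ERG-positive nuclei in confocal stacks will distinguish endothelium from the cells wrapped around it.

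My table will give the percentage of endothelial cells labeled at each site. For any zero, I'll enter 3/N as the approximate 95% upper limit, with N being the cells scored. Reaching 0.1% means about 3,000 cells, drawn from multiple sections and animals in case labeling is patchy.

If I find positives, CD31 with β-galactosidase will show whether the transgene is still expressed there, and we'll schedule checks for dark skin lesions as the knockouts age. Vascular masses will need histology, both vessel markers and PCR for recombination. Malignancy with CD31 but no PROX1 would point to angiosarcoma, and an endothelial driver such as Tie2-CreER could test the source.

This behavior is known from a single, mostly FVB line, so I need our own counts. Even positive counts won't guarantee tumors.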